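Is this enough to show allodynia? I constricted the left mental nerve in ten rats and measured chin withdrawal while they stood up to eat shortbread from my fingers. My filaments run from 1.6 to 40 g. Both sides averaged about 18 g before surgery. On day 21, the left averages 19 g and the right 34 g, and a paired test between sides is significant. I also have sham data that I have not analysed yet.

Your injured side has barely moved, from 18 to 19 g, so these data do not show allodynia. The gap comes from the uninjured threshold rising, which can happen after constriction in rats tested while eating. Its cause is unknown and the evidence is limited.

Compare each side's change from baseline with your shams, and check that fasting and rewards stayed constant. Keep the hand feeding and the 40 g range. Feeding thresholds average about 16–32 g, so stopping at 15 g would have concealed this pattern.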